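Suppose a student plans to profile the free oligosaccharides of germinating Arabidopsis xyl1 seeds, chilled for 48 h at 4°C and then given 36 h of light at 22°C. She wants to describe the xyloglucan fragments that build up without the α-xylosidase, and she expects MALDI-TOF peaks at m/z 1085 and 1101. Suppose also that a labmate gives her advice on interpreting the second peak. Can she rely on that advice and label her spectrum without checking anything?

The advice is that extracts of these seeds contain oxidized XXXG, so 1101 shouldn't be written off as potassium. She can rely on that. In this very material, XXXG turns up with an extra oxygen on a glucose. But she cannot label her own peak without a check. The sodium adduct of the oxidized sugar is at 1101.333, the potassium adduct of ordinary XXXG is at 1101.312, and routine MALDI-TOF merges them. Knowing that one is in the extract doesn't exclude the other.

So what does she do? She starts cheaply, by respotting with excess sodium. A potassium adduct should dwindle relative to 1085. If the peak holds up, she turns to negative-mode LC-MS/MS, and this is the step I want you to remember, because it takes the metal out of the question.

She extracts with no glycanase, adjusting to 70% ethanol. She runs a size-exclusion column in 50 mM ammonium formate with 0.1% formic acid into a high-resolution instrument. Ordinary XXXG, minus a proton, is at 1061.341, and she should expect barely any signal there. The oxidized sugar gives a stronger ion at 1077.336. When she fragments that ion, it loses 136 Da to give 941, where the usual cross-ring loss is 120. It also gives 131, 149, 293, 353 and 647.

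Does that tell her the seed added the oxygen? No. A seed oxidase is one candidate, and oxidation during extraction is another. To control for handling, she spikes unmodified XXXG into wild-type tissue before grinding.

Finally, she integrates the two forms separately and normalizes to sucrose, provided sucrose is steady. The oxidized form may ionize far better, so molar proportions require standards.

My answer to her, then, is to trust the advice and run the check. Until it is done, her label reads "potassium adduct, oxidized sodium adduct, or both."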